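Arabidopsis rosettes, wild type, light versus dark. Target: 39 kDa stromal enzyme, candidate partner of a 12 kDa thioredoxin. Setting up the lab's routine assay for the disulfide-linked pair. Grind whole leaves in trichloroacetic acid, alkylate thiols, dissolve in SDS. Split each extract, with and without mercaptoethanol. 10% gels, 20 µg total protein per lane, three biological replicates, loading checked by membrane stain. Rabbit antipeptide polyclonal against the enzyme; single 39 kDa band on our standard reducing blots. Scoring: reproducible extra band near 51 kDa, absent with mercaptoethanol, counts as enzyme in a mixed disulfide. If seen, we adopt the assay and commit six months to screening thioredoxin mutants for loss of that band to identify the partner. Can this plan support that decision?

If the enzyme forms the proposed pair, a band should appear near 51 kDa and disappear on reduction. Acid quenching and alkylation guard against disulfides forming during extraction, and split extracts make the comparison fair. The question is whether something else could give the same pattern.

The position is troubling. Rubisco large subunit runs at about 50 to 55 kDa, and 20 µg of whole-leaf protein puts several micrograms of it there. A true thioredoxin intermediate is likely to be scarce, because the second active-site cysteine normally resolves it quickly. Rubisco could mask such a band, but it could also create one, either by binding antibody weakly or by compressing a smear of disulfide-linked material at its edge.

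The clean reducing blots argue against simple cross-reaction, which should persist with mercaptoethanol. However, they do not establish specificity in unreduced extracts, where epitope exposure and migration can differ. Binding that depends on an oxidized form of Rubisco or another protein would vanish on reduction, as would a compressed smear. Both would recur in all three replicates, and both could vary with light, since stromal redox state does. The membrane stain would show equal loading throughout. Nothing in the scoring rule separates these outcomes from the intended one.

The mutant screen would not settle the matter either. Removing a thioredoxin can alter the oxidation of many stromal proteins, so an unrelated band could disappear and appear to identify a partner. Even a real adduct would only indicate an added mass of roughly 12 kDa, which need not be a thioredoxin.

The plan therefore cannot yet support six months of screening. I would run the pilot with an enzyme knockout, or a strong knockdown, processed identically, and require the unreduced band to depend on the enzyme. If it does, I would immunoprecipitate the enzyme from alkylated extract, away from bulk Rubisco, and check by mass spectrometry that the 51 kDa species contains both enzyme and a thioredoxin. The screen should start only if both checks pass.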